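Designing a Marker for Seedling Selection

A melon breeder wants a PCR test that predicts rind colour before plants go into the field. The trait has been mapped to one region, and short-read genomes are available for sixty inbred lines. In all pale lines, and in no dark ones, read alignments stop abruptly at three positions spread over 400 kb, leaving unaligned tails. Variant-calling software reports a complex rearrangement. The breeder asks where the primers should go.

Sequence across all three positions before designing the marker. Primers based on the software's call may target a junction that exists in no plant. When a line carries DNA missing from the reference, reads from that DNA can align to short repeats at intact sites. They are clipped where the similarity ends, so even a misplaced cluster is sharp and follows the trait perfectly.

Amplify each site from homozygous pale and dark lines by long-range PCR, priming in cleanly aligned flanks and allowing for unexpectedly large products. Sequence these with long reads. Wherever pale lines match the reference, the site is probably unaltered.

Next, assemble the allele that differs, polish it with short reads, and put it into the reference. Remap all sixty lines. All three clusters should vanish, and if pale lines carry extra DNA, dark lines should show a deletion. Any remaining cluster points to faulty assembly or a further variant.

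Only then design short amplicons for a verified junction and for the alternative allele, and check them on known genotypes, including heterozygotes.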